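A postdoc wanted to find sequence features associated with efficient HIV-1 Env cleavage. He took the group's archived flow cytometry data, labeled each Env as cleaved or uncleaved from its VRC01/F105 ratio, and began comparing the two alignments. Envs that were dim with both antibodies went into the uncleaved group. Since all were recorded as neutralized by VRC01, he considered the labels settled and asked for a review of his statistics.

Fix the labels first, or the analysis may mistake shielding features for cleavage features. Well-expressed, cleaved Envs can be neutralized by VRC01 yet hardly stain with it. Obtain 2G12 and PGT121 readings to measure expression away from the CD4 binding site. Using mock-subtracted values, calculate PGT151/marker and, separately, each non-neutralizing antibody/marker. With thresholds from cleaved and uncleaved controls, label Envs high in the first and low in the second as probably cleaved. Leave double negatives unlabeled. The original ratio's error rate is unknown, so verify changed labels with surface Env blots.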